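Why might an active sample fail to beat its control? Washed red cells can burst in plain buffer, while protein protects them, probably by coating surfaces. A mildly damaging protein may consequently score no worse than buffer.

In RNA splicing tests, a supposedly neutral sequence can carry a motif that suppresses a splice site, so real suppressors fail to stand out beside it. Each reference produces some of the very outcome being measured.

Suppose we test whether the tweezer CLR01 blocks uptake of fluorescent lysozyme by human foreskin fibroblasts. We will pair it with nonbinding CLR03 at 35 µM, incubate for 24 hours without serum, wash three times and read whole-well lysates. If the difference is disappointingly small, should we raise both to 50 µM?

Raising both strengthens anything the reference does, and a reference that lowers the signal masks inhibition. CLR03 stands where the buffer and neutral sequence stood: by leaving fewer healthy cells to take up label, it could make CLR01 seem feeble.

Here the remedy is a lower dose, without replacing the control. On limited evidence, CLR03 reduces these cells' MTT viability above 16.7 µM, whereas CLR01 is tolerated to 50 µM. Titrate both, counting nuclei too, and pair them only where viability stays at 90% of vehicle or better, starting with 5 and 15 µM. Compare higher CLR01 doses with vehicle.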